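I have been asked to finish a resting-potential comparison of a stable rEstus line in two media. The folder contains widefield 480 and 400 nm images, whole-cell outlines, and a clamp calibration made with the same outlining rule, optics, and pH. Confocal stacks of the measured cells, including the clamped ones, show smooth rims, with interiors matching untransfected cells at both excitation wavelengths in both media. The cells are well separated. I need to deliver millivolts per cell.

I should keep the existing outlines and run the ordinary analysis. Whole-cell ratios become misleading when sensor in internal compartments adds fluorescence at 400 nm while remaining inconspicuous at 480 nm. That makes cells seem depolarized by varying amounts and calls for measuring only the rim. A dark center at 480 nm would not have settled the matter, but these interiors are at the untransfected level at 400 nm too. That holds in both media and in the calibration cells, so there is no extra internal signal for new outlines to exclude.

I will skip the first second or so of illumination and average the same region in each channel. Then I will subtract background, including the autofluorescence measured in untransfected cells, and divide F480 by F400. The weak denominator deserves the most care.

With the fitted calibration parameters, each ratio R becomes V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. I will mark values close to the plateaus as uncertain and then compare the two media.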